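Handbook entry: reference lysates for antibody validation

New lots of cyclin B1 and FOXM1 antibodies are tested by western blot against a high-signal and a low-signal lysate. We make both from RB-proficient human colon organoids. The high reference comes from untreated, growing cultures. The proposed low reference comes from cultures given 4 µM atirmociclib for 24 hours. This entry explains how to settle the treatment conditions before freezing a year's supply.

At 4 µM, atirmociclib may also inhibit CDK1 or CDK2, so a middle dose could give fainter bands.

1. Titrate downward in replicate twofold steps, because either protein may pass through a minimum and partly recover.
2. Measure DNA content, because cells stalled in G2/M are rich in both antigens.
3. Treat RB-deficient cells alongside, because a substantial response there suggests targets beyond CDK4.
4. Bank lysate from the dose combining faint bands with G1 accumulation. Determine it locally, since the mechanism is inferred and thresholds may vary between cultures.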